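A yeast geneticist would naturally assume that a mutant growing happily on calcofluor, a dye that inhibits chitin-rich cells, has regained no wall chitin. Yet on rich medium, a moderate dose that exposes strong restoration can miss partial restoration altogether.

Biochemists meet something similar with proteasomes, the cell's protein shredders. An inhibitor dose chosen on the most sensitive form leaves another partly active, although both contain the targeted subunit. That subunit's contribution is then underestimated.

In both cases, a test set by its easiest subject undercounts the harder ones.

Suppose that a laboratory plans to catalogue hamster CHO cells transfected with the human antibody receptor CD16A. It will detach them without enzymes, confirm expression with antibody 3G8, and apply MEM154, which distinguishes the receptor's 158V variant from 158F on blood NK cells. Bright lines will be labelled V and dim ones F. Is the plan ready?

Blood NK cells are the easy subject here, and a transfectant with fewer receptors could be the overlooked one, entering the catalogue wrongly as F. In the NK-92 cell line, V transfectants can stain weakly with MEM154 while clearly positive with 3G8, probably because receptor density is low. CHO cells may or may not behave likewise.

Dimness therefore cannot yet justify an F label. Rather than retuning the assay, as the other fields do, read the variant directly by sequencing each line's cDNA across residues 48 and 158. Admit MEM154 as supporting evidence only if sequence-verified V and F CHO lines, matched for culture and 3G8 signal, separate reproducibly.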